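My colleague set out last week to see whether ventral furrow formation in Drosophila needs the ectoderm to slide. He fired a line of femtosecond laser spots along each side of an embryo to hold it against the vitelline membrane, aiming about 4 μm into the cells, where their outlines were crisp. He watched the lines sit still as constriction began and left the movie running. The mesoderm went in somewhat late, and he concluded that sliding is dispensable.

The conclusion does not follow, because his chosen depth produces a temporary hold. Spots placed 2–5 μm under the tissue surface oppose movement at first but later detach. Late internalization is what one might expect if either side broke loose.

His quick look could not have revealed this. The ectoderm's main ventral shift starts only about six minutes after ventral apices have shrunk by 20% in area, so untreated cells would have sat still too.

He should reopen the full movie and make a kymograph across each line. If treated cells start moving ventrally, the embryo stops being a test of bilateral restraint at that frame.

He should then repeat the experiment with the focus on the apical surface, right against the vitelline membrane, readjusting along each line as the embryo curves. That correction comes before any change in power. It should give attachment through invagination, although the advice is practical know-how with no known success rate, so each embryo needs checking. If both lines hold, he should see apices constrict while the mesoderm remains outside.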